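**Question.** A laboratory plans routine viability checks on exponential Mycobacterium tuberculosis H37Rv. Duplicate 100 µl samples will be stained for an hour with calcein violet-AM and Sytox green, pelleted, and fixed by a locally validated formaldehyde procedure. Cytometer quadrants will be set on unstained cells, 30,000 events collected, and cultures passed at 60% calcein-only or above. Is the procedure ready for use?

**Model answer.** The specimen is killed before it is measured, and the pass mark leaves generous room for damage along the way. However, abundant or enclosed labels often persist through processing, because their survival does not require the specimen's. For example, biotin tags in tissue can still be used to capture proteins after a colour stain expected to block them, probably because hot detergent uncovers them again.

Here the labels are the two dyes, and the supposed damage is calcein escaping and Sytox entering during fixation. Allowing for it puts expectations about 30 points too low. Ageing cultures, which drift into the double-positive gate and reach roughly 60% by day 11, could pass as healthy. The lenient mark would also hide live cells misclassified by the quadrants.

The procedure therefore needs revision. Calcein loads well and both stains withstand formaldehyde without an extra wash, so healthy cultures give about 90–95% calcein-only and 0–5% Sytox-only. Use unstained cells for the calcein threshold, but fit the Sytox boundary around the live population in a dual-stained, untreated sample. Since the figures come from one laboratory, confirm them with a fresh culture, then raise the pass mark to about 90%.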